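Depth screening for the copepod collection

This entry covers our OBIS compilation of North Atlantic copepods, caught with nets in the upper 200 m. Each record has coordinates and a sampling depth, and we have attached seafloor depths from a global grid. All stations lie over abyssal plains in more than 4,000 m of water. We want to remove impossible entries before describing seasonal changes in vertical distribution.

Deleting records deeper than their pixel becomes costly in mixed shelf compilations, probably because bottom samples sit at the threshold. There it can remove about half, while a coarse contour check removes very few, so the two need separate reporting. Here, kilometres of water lie beneath every net. Ordinary grid or position errors cannot bridge that distance, and the usual filter is appropriate.

1. Express both depths in metres, positive downward, because many grids store the seabed as a negative elevation.
2. Compare the depths in a random subset. Rejection rates differ from lab to lab, so confirm that yours is close to zero.
3. Remove any record whose sampling depth exceeds the seafloor depth. At these stations, that indicates a gross mistake, such as a mistyped depth or coordinate.
4. Log the removals by provider, since a cluster may reveal a shared entry error.
5. Proceed with the seasonal analysis, treating the retained records as planktonic. No near-bottom tolerance is needed, because none of the nets approached the seabed.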